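Does a response to an inhibitor prove that its target was involved?

Cell biologists measure autophagy, the cell's recycling process, by blocking breakdown and counting the fluorescent spots that accumulate. Long treatments can change counts even in mutants incapable of autophagy, possibly through other disturbances. In general, a readout with several inputs cannot tell you which one a drug reached.

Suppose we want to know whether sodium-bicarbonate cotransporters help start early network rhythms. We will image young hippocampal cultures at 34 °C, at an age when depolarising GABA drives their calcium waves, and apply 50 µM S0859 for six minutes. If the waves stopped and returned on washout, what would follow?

These waves also have several inputs, any of which the drug might reach.

- Spot counts correspond to wave frequency.
- Autophagy corresponds to cotransport.
- The other disturbance corresponds to GABA-A receptor block.

Because GABA drives these waves, blocking its receptors could make transporters seem essential.

In mature cultures, 50 µM S0859 can abolish postsynaptic GABA-A responses in minutes, with glutamatergic currents spared. Suspect the same in young ones, and conclude only that the drug stopped the waves. Measure isoguvacine-evoked conductance at this age, in tetrodotoxin, before and during treatment. A knockout comparison helps less than the autophagy mutant does, since other cotransporter isoforms remain. Require that a transporter manipulation which preserves GABA-A conductance also suppresses the waves.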